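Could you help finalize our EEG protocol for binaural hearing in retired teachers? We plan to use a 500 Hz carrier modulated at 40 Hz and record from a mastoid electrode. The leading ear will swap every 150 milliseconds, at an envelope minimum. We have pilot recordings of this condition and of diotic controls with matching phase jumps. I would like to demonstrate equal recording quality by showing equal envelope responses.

Raise the modulation to 80 Hz and keep your switch timing. Your switching response has a sixth harmonic at 40 Hz, so equally good recordings may give unequal peaks. Expect a modest increase there, despite the suppression that single switches can cause. By 80 Hz, the harmonics have largely died away.

The evidence is narrow, so inspect your pilot at 33.3 and 46.7 Hz. If switching peaks there roughly match the 40 Hz difference between conditions, take envelope strength from the controls and assess quality through nonharmonic noise and rejection rates.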